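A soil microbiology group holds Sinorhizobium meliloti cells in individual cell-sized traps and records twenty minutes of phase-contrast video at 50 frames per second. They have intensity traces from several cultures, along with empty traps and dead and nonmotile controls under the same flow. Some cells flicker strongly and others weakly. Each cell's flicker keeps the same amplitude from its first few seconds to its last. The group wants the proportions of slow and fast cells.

Most people would score each whole recording and fit two Gaussians to the scores. Following the signal from cell to histogram shows that this is right here.

A moving cell changes the light passing through its trap, so the variance of intensity reflects its motion. If it spends a fraction q of the time at low variance L and the rest at high variance H, around the same mean, its overall variance is about qL + (1 − q)H.

Trouble arises when trapped cells alternate between levels. The score then depends on which spells were filmed, and capable swimmers can be counted as slow. These cells, however, each hold one amplitude for twenty minutes. Thus q is zero or one, the expression reduces to L or H, and the whole trace gives the most precise estimate of the cell's level. The usual procedure follows.

1. Background noise sets the scale, so calculate S = SD(whole trace)/SD(empty trap) for every cell, where SD is the standard deviation of mean trap intensity.

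2. Passive jostling also produces flicker, so score the dead and nonmotile controls identically. Keep sample cells that overlap them, since removing these would shrink the slow group.

3. Cells vary around their group's level. Confirm that the histogram has two modes, then fit p(S) = wN(μ₁, σ₁²) + (1 − w)N(μ₂, σ₂²), where N is a Gaussian density and μ₁ is the lower mean. Without two modes, report the distribution itself.

4. Each cell contributes one score, so w is the slow fraction and 1 − w is the fast fraction. Report both with the recording length, noting how many slow cells resemble nonmotile controls.

5. Resample cultures, then cells within them, and refit to obtain uncertainty intervals.

These fractions describe motion under confinement. Obtaining free-swimming speeds would require tracking unconfined cells.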